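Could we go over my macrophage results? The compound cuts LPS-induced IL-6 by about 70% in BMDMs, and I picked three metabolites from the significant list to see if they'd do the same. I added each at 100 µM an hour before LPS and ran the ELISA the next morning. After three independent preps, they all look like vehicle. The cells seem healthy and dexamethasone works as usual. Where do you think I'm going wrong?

Your assay sounds fine, and the likeliest problem is candidate choice. A significant change doesn't mean a metabolite mediates the effect, and many will shift simply because the cells are less activated. Three negatives from such a list are unsurprising.

I'd consider these causes, in order:

- They are bystanders. Profile vehicle and compound, each with and without LPS, at about 1 and 4 hours, and favor changes that precede the IL-6 drop. If you have a cell-permeable analog that doesn't lower IL-6, include it and rank first the changes unique to your compound, up or down.
- Too little gets in. Many polar metabolites need millimolar doses. Try 0.1, 1 and 5 mM where soluble, with pH adjusted and 3 hours or overnight pretreatment. Esters help uptake but can have effects of their own.
- The important change is a decrease. Add depleted metabolites back alongside the compound and see whether IL-6 recovers. Test them without the compound too, since a fall occasionally reflects export of an active signal. Look for a rise in raw medium data, without an intensity threshold.

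Start by measuring your three in washed cells after supplementation. If they reach the levels seen with compound and IL-6 is unchanged, try them pooled once, then move on.

Next I'd screen a few dozen early responders or a metabolite library in 96-well plates, keeping dexamethasone and a viability readout. Save some supernatant at 4 to 6 hours, since an overnight ELISA can miss transient inhibition. Confirm hits by knocking down the relevant enzyme. If nothing emerges, check whether the compound acts directly on NF-κB signaling or IκBζ induction.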